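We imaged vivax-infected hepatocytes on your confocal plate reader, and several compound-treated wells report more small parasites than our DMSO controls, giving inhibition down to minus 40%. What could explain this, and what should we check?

The likeliest explanation is that those compounds stunt schizonts, which then fall below your size cutoff and are counted as small forms. A compound that stops growth without killing hypnozoites can therefore give negative inhibition. Compare small, large and total parasite counts with DMSO. If large forms fall as small ones rise and the total stays about the same, you have your answer.

Check those small forms at 40x or higher. Hypnozoites have a single nucleus and often a UIS4 prominence, while arrested schizonts usually have several nuclei. Adding nuclear number or DNA content to the classification helps, although very early arrest can still look like dormancy. For that, start treatment around day 5 and read at day 12 instead of day 8, giving damaged schizonts time to clear.

Ordinary counting noise is the next candidate, and may be the whole story if the wells are isolated. With 25 small forms per control well, chance alone gives a standard deviation of about five, so minus 40% is only two deviations out and will appear several times on a full plate. Calculate inhibition for each DMSO well to see whether they spread as far. If so, nothing is wrong with the imaging, and you need whole-well counts and more replicates. View a plate heat map too, since controls along an edge or seeded last can give a low baseline. Scattering them across the plate fixes that.

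If the total rises reproducibly with dose, look for false objects. Precipitate, fluorescent compound and dying hepatocytes can all pass a size filter, and are often irregular or bright in several channels. Require a round UIS4 rim, check hepatocyte counts, and run compound-treated uninfected wells, which should score near zero. Keep exposure and thresholds identical across wells.

Keep the negative values in your data, and retest those compounds as a dose response in quadruplicate before considering a real increase in parasite survival.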